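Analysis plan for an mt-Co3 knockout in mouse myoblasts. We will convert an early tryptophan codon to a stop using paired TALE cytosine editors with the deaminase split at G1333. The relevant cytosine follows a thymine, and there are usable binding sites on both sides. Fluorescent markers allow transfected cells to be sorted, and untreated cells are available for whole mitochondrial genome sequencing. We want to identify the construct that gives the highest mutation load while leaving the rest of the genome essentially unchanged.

1. We will establish the target strand first. The light strand carries the mt-Co3 coding sequence, and a tryptophan-to-stop change edits the noncoding strand. Our cytosine is therefore on the heavy strand.

2. We will design two TALEs per side, giving spacers of 14–20 base pairs with the target near the centre and few other editable cytosines.

3. G1333-C will go on the light-strand TALE, opposite the target, and G1333-N on the heavy-strand TALE. This is the key design decision. Orientation influences which strand is edited, so assigning halves arbitrarily, or putting G1333-C on the target's own strand, could make us discard a good site. From its N terminus, each monomer will comprise a mitochondrial targeting signal, the TALE, the deaminase half and a uracil glycosylase inhibitor.

4. Because the rule rests on limited evidence from one mouse line, we will test the reciprocal too, sequencing sorted cells after a week to measure the advantage at our site.

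5. We will compare all four TALE pairings in the better orientation by whole mitochondrial genome sequencing, penalizing off-target sites above 5% heteroplasmy.

6. For each pairing, we will divide the mean cytosine-to-thymine frequency at non-target positions by the same mean in untreated cells. A ratio of one represents background. Strong expression can give several times that, and the most active pair may be the least precise.

7. If the ratio is high, we will lower expression by inserting a hammerhead ribozyme between the stop codon and polyadenylation signal, joining the monomers with T2A, or both. We will aim for about background and remeasure target editing, which may fall. Plasmids carrying both halves may need bacterially expressed DddIA for cloning.

8. We will budget about four rounds to approach homoplasmy, expecting a good pair to edit roughly half the genomes in the first, and repeat both measurements on the final cells.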